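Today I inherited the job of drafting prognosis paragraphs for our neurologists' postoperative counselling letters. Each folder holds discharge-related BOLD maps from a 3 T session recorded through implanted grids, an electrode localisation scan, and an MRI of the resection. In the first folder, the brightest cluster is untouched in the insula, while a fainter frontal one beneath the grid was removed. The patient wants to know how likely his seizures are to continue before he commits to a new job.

The removed cluster lay directly beneath the grid. At 3 T, contacts attenuate signal out to about 1.75 cm, so its faintness may hide its importance. If I forecast failure from the surviving insular peak, I could frighten him needlessly, because outcomes with this pattern are often good.

First I must establish that the map is usable. I will take positive responses at z > 3.1 with cluster P < 0.01 and read off the best two cluster peaks, z1 and z2. I need at least medium confidence, 0.0813·z1 + 0.6135·(z1 − z2) > 1. High confidence takes 0.025·z1 + 0.080·(z1 − z2) > 0.302. Only around half of our maps are likely to qualify.

Then I will align each cavity and choose the wording. If the maximum is inside, the map is fully concordant, though I cannot promise success. If it is outside but within 2 cm and its cluster reaches the cavity, the map is partially concordant. If its whole cluster remains but another significant one is gone, the map is partially discordant. Both partial findings are indeterminate. Only full discordance, with no significant cluster removed, warrants a warning.

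His map looks partially discordant. I will see whether that survives stricter and looser thresholds, confirm the distance to the contacts, and search his other confident maps for an unresected focus. If nothing changes, I will write, "This scan cannot tell us whether your seizures will continue." I have no grounds to call it good news.

The basis for all this is narrow, and findings from other labs are inconsistent, so I should check our archive before letters go out. For patients followed at least a year, I will compare the two full categories on Engel I–II versus III–IV using Fisher's exact test. I will count the partial categories separately, folding them in only to see how much the answer shifts.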